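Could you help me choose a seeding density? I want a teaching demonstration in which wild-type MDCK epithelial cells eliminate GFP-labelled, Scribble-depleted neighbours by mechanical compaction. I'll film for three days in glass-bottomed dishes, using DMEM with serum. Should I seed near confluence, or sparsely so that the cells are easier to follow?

Dense cultures raise nutrient demand, and hidden shortages can distort results. The stress seen in early-weaned mouse pups fed recovery gel, for instance, is possibly malnutrition mistaken for an effect of separation.

For scarcity to switch competition off, killing must depend on the scarce nutrient. In differentiating mouse embryonic stem cells it does: proline represses the losers' protective stress response, and crowding can spare them, probably by depleting it. Results vary among labs, so anyone using that system should check low densities.

Your losers, however, die from being squeezed, and crowding promotes mechanical competition. Seed near confluence, feed on your normal schedule, and start filming as the wild-type cells close around the labelled patches.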